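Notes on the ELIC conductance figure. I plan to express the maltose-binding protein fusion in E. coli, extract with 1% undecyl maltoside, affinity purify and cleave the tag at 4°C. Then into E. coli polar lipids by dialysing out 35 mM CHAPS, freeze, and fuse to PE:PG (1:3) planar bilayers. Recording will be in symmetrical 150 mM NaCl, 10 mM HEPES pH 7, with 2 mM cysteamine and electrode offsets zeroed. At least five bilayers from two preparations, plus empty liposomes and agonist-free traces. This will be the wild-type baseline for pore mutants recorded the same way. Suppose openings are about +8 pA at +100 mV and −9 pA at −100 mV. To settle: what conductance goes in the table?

With symmetrical NaCl and zeroed offsets, the reversal potential should be 0 mV. The chord conductances are therefore 8 pA/100 mV = 80 pS and 9 pA/100 mV = 90 pS. The slope between the two points is 17 pA/200 mV = 85 pS. A residual current offset or slight rectification could explain the asymmetry, but neither materially changes that slope.

One concern is that detergent purification and artificial lipids might alter conduction. ELIC is a bacterial channel, however, and PE and PG are reasonable surroundings for it. Lipids chiefly affect its gating and desensitisation, whereas unitary current depends mostly on the pore and the permeant ions. Anionic PG could raise the local sodium concentration somewhat, but that is part of the stated conditions and is shared by the mutants. A contaminating porin is also unlikely to explain uniform openings that require cysteamine and are absent with empty liposomes.

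The table should give approximately 85 pS, labelled as the slope conductance between −100 and +100 mV in symmetrical 150 mM NaCl, pH 7, with 2 mM cysteamine in PE:PG (1:3). The chord values of 80 pS at +100 mV and 90 pS at −100 mV can go in a footnote.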